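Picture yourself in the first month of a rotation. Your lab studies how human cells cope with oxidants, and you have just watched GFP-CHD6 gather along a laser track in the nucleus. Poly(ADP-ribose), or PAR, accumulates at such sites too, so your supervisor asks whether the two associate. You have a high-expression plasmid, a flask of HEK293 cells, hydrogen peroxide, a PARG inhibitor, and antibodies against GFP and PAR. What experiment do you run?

Most people would transfect, add peroxide and inhibitor, precipitate GFP, and look for PAR. The flaw is that cells loaded with CHD6 make very little PAR. Your bait has removed your prey. And the inhibitor? Plugging the drain won't fill a bath when the tap is barely running.

So check the tap first. Take fusion cells and GFP-only cells, give them 5 µM inhibitor for an hour with or without 1 mM peroxide, and blot whole lysates for PAR. We know CHD6 suppresses it, but for other proteins you must measure. If the rise survives, as it does with CHD4, precipitate away.

If it vanishes, bring your own polymer. Put biotin-PAR on streptavidin beads, block with biotin, and add extract from unstressed cells, with PARP and PARG inhibited. Rotate for two cold hours, wash, elute, and blot for GFP. You want your fusion and a GFP-CHD4 control on PAR beads, neither on biotin-only beads, and plain GFP on no beads at all. That demonstrates association. To prove the contact is direct, you'll need purified protein.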